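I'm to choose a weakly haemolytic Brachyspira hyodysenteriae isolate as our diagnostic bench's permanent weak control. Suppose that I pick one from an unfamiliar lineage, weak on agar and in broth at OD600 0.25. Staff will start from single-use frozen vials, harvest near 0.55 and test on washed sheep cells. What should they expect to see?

Drift through repeated subculture isn't a concern, since every run starts from a fresh vial. What bothers me is choosing under one condition and using under another. Candidates peak in different places, so their order needn't carry over. The vitamin K2 enzyme UBIAD1 shows this in crude membranes: added magnesium, for unknown reasons, helps it use short lipid substrates but hinders the long one.

My equivalent of magnesium is harvest density. Selecting early could underrate this isolate, leaving staff to reject sound runs because their weak control lyses the cells.

So I can't promise low readings. It may stay weak, but some isolates that are weak on agar and at 0.25 match the strong reference at 0.55, and nobody knows why or how often. I'll test independent cultures at both densities beside matched strong and known weak strains, and adopt it only if it stays clearly weak at both.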